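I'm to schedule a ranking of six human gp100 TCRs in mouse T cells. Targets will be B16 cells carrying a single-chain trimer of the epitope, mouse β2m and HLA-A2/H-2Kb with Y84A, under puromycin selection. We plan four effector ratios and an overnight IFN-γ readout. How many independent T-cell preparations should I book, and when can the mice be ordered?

Before counting replicates, I should ask whether there will be a signal to replicate. Every date rests on a design taken from single-species molecules and applied to a hybrid. Parts that cooperate in one assembly needn't do so in another, and if the shared test reagent is inert, repetition only reproduces the background.

My shared reagent is the trimer. If it fails, all six receptors will look equally useless, and I could discard the best while a cohort of mice ages on the rack.

This chimera can indeed give no response from a proven TCR when built with mouse β2m and either Y84A or the disulfide trap. Nobody knows why. The best-supported start is human β2m, native Y84 and H74L, though the evidence is narrow and doesn't say which change restores recognition. So I'll order the human β2m leader, epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and the Y84/H74L chimeric heavy chain, plus an irrelevant-epitope version.

The first booking will be a pilot. I'll confirm the T cells on peptide-pulsed cells bearing the untethered heavy chain, stain the trimer lines for human β2m, and measure killing and cytokine against both, including undiluted supernatant. Once I see a specific response, I'll use its variability to set replicate numbers and order the mice.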